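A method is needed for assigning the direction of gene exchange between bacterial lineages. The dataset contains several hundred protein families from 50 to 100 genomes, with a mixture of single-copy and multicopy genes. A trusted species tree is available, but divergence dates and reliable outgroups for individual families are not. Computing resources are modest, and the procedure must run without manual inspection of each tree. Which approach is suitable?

Use undated duplication, transfer and loss reconciliation, such as ALEml_undated. It handles multicopy families, considers alternative gene roots and reports donor and recipient branches, needing only the species tree to be rooted.

- Align each family with MAFFT and save 1,000 ultrafast bootstrap trees from IQ-TREE, fixing the model at LG+G to save time.
- Run ALEobserve and then ALEml_undated, with one family per core.
- Keep transfers with frequencies above about 0.5, and assign direction only where one orientation clearly dominates. Sum frequencies across families for overall trends.

If this is too slow, RANGER-DTL is a faster parsimony alternative, though more sensitive to gene tree error. Frequent transfer pushes its roots toward the tips, so root by minimal ancestor deviation first, then reconcile with duplication, transfer and loss costs of 2, 3 and 1. Below roughly 0.05 transfers per leaf, reroot by parsimony with transfer cost 5, which places roots better, and aggregate across optimal roots, counting events at the original costs. With either method, inferred donors may represent unsampled relatives.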